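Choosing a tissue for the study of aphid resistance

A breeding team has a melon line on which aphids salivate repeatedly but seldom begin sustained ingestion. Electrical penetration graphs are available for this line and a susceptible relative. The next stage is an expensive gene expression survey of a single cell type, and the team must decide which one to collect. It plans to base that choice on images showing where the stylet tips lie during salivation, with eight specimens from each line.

The choice is only as sound as the evidence for tip position. Preserve that position by freezing through the leaf, with the aphid suspended on the far side. Liquid nitrogen aimed at the insect promises faster cooling, but its impact tends to remove both aphid and stylets.

Even with shielding, stylets persist in only one preparation out of two or three. Sixteen specimens therefore call for at least 32 to 48 freezes, with a reserve for failed dissections. Refine this allowance in a pilot.

Fasten an attached leaf to a rotating mount with an opening for the aphid, and secure the gold tether to a contact on the mount. After the insect grips the upturned underside, gently rotate it to the bottom, keeping the space above clear. Verify that any feeding signal survives the turn.

Where suitable equipment exists, solidify the nitrogen under vacuum for several minutes and use it within about 15 seconds of venting. Subcooling should lessen insulating boiling, although ordinary nitrogen may prove adequate on testing. With salivation showing on the running trace, flood the upper face, then immediately bury the leaf in powdered dry ice.

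Cut the frozen leaf into 95% ethanol at −78.5 °C. Store it for two days or more, move it to −20 °C for a day or more, and let it warm gradually in a foam box. Examine the underside in ethanol by stereomicroscope with transmitted light, including leaves with no aphid, as bodies usually snap away from embedded stylets. Work down from the upper surface, removing xylem to reach the phloem, before excising about 50 mm² around the stylets for staining and confocal microscopy.

Base the decision on specimens with visible tips and a waveform uninterrupted until freezing, and classify ambiguous cells as uncertain. The advantage of shielding is known only from practice with small aphids on thin melon leaves. For thicker foliage, which may freeze too slowly, first compare retention and preservation from each side.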